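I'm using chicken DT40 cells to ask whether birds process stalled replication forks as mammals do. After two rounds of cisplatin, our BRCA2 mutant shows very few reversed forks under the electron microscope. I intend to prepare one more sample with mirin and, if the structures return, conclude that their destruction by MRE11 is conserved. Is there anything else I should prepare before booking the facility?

Yes, because they could return even if they rarely formed. Pretreatment can favor repriming, and mirin suppresses detectable gaps and may push such forks toward reversal, although this remains unproven.

Test degradation with DNA fibers under matching treatments, using singly dosed mutants as the positive control. Then compare reversal after one and two rounds in parental cells, whose forks are protected, without mirin. Mirin-sensitive tract shortening in twice-dosed mutants supports destruction. Intact tracts and more daughter-arm gaps, together with falling reversal in parental cells, support reduced formation.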